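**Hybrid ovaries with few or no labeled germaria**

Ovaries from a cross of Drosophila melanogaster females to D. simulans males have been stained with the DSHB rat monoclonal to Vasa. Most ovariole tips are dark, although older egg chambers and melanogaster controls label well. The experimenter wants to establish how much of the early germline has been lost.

Dark tips may still contain germ cells. This antibody recognizes melanogaster Vasa, whereas early hybrid germ cells, through stage 3, appear to make only the simulans version, which it misses. Later chambers and controls contain the melanogaster protein, so their brightness does not validate the tips. Stain again with an antibody you have verified on germaria from each parent species, adjust imaging for dim hybrid signal, and count occupancy from that stain. The pattern is documented in just one cross, so apply both antibodies together to see whether yours shares it.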